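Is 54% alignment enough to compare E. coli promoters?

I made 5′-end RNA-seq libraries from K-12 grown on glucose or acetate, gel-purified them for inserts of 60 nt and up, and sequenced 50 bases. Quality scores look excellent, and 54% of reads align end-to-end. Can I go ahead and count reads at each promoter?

Gel purification does not enforce a minimum insert length, so even half your reads could run into 3′ adapter and fail alignment. Search the raw reads for your actual adapter, including any custom primer tail. Trim it, preserve the 5′ ends, and realign everything. For remaining failures, try successively shorter exact 5′ prefixes, down to about 14–16 nt. Then count starts separately by insert length, calling an insert short only if adapter follows it. Short and full-length inserts can come from different promoters, so both discarding and pooling them can distort your comparison.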